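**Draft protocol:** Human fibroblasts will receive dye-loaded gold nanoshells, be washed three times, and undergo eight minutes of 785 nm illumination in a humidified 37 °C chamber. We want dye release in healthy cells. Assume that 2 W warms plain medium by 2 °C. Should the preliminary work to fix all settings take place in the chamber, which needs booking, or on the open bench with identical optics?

**Comments:** Evaporation would be the usual concern, but the chamber is humidified. What separates the options is that one establishes a limit at a lower temperature than the one at which it will be used. Living material that starts cool can absorb heating that would injure it from a warm start, and the surrounding liquid may understate that heating.

Bench work would therefore probably approve too high a power, and you might blame the resulting damage on the nanoshells or their cargo.

Book the chamber. With mouse tumour cells at 808 nm, tolerated power can be three to five times lower at 37 °C, even when bulk warming predicts safety. Whether fibroblasts at 785 nm behave likewise needs checking:

1. Treat 2 W as harmful until tested, and prepare particle-free cells in the final dish and volume.
2. Illuminate for eight minutes at 37 °C, using 0, 0.2, 0.4, 0.6, 0.8 and 1 W.
3. Next day, compare metabolism, cell number and death staining with unlit chamber controls.
4. Optimise release below the first power that causes a decline.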